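PCR on nasal swabs is meant to find sheep carrying a respiratory mycoplasma. However, the extract can contain enough inhibitory material, possibly background DNA, that a carrier tests negative until its sample is diluted tenfold.

A competitive antibody assay is meant to measure vaccine potency. Preservative in the vaccine can lower the signal, possibly by harming assay proteins, and in this format that can read as extra potency. Both tests respond to more than their targets.

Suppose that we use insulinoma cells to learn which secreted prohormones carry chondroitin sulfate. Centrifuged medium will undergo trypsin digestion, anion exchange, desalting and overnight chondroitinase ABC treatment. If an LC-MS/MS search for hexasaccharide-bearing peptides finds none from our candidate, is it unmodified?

Again, a partly purified sample enters a reaction that its other ingredients can upset.

| Sample | Interferent | Misreading |
|---|---|---|
| Swab | Possibly DNA | Uninfected |
| Vaccine | Preservative | Too potent |
| Medium | Nucleic acids | Unmodified |

Nucleic acids co-purify on the exchanger and inhibit chondroitinase. The result peculiar to this enzyme is that octasaccharides can dominate, so your candidate could go unseen. The extent probably depends on contaminant load and enzyme dose.

Before trusting an absence, digest the desalted fraction with benzonase for two hours at 37 °C in pH 8.0 buffer containing magnesium. Heat-inactivate and ultrafilter, then add the lyase. In untreated samples especially, extend the search to longer remnants, starting with octasaccharides at 1372.3924 Da plus 79.9568 Da per sulfate.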